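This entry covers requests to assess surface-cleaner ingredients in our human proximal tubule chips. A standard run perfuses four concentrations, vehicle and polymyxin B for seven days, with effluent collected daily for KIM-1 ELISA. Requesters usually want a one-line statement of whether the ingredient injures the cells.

Obtain on-chip viability and exposure measurements before signing any negative report. Even when polymyxin B works, KIM-1 may remain at baseline tenfold above a dose that causes death, because injuries differ in whether they provoke its release. This rests on little data, so log both readouts every run.

1. Stain every group on day seven, since brief plate tests can underestimate toxicity. Deliver 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min. Incubate for 10 minutes at 37 °C.
2. Count a minimum of three random regions per tubule. Record viability as 100 × (nuclei − dead cells) / nuclei. Analyse by chip, because regions are not independent.
3. Submit inlet medium, effluent, lysates and cell-free chip effluent for parent and metabolite LC–MS/MS, because plastic and cells both remove compound.
4. Sequence RNA from parallel chips and verify changes functionally, since damage can be sublethal.
5. Write "injury" for increased death, "undetermined" for flat KIM-1 alone, and "no detectable injury" only when direct measures are negative and delivery is proven.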